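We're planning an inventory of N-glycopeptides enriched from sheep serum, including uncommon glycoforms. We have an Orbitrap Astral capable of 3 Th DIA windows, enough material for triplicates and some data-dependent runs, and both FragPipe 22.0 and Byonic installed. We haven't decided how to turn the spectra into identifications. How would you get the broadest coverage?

Since you want uncommon forms, ask whether any route makes candidates qualify on grounds other than their evidence. Such conditions usually suit familiar cases and remove the exceptions wholesale. In tumour sequencing, for instance, discarding nuclei rich in mitochondrial RNA as damaged can hide real cancer cells from dying regions.

FragPipe 22.0's default glyco-N-DIA workflow has such a condition: only glycans with UniMod identifiers reach its library, however many runs or compositions you supply. Any unlisted sheep glycans would seem absent. In plasma the loss can approach half the identifications. I suspect a substantial loss in your serum too, and comparing unique peptide-glycan pairs before and after a pilot export would settle it.

I would start by searching the DIA files directly in Byonic, which computes precursor mass and charge from MS1. On limited plasma evidence, this goes deepest, with DIA-Umpire giving about a quarter as many matches and MSFragger's data-dependent mode next to none. Choose your precursor range from the pilot, and use 3 Th windows at 30% collision energy. Allow two precursors per scan, filter each run to a 1% false discovery rate, and keep repeat detections. For unusual glycans, check the monoisotopic peak and the Y ions, which are fragments retaining the peptide.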